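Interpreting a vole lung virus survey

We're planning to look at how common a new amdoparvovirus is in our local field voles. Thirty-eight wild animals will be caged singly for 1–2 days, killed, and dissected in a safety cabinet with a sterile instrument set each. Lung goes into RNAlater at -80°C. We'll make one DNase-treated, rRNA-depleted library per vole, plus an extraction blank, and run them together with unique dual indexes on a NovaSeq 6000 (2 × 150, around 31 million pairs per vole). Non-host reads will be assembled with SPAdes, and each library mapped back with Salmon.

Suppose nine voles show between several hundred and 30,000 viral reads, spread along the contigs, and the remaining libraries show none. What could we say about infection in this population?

I'll start with whether one heavily infected vole could make the others look positive. The strongest library has 30,000 viral reads among about 31 million pairs, or roughly 0.05–0.1%. To put 300 reads into another library, about 1% of that signal would have to transfer. With unique dual indexes, misassignment generally needs both indexes to switch, and even a generous rough rate of one in ten thousand gives only three reads.

Physical carryover would likewise need about 1% of a sample to come from the strongest lung. That is a lot with separate sterile instruments, and I'd expect widespread contamination to leave a trail of low counts. Instead, 29 voles and the blank have none. Reads spread along the contigs also argue against a stray amplicon or one host-like sequence attracting false matches.

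Could they have caught it in captivity? Single housing limits exposure, and one or two days is short for transmission followed by substantial viral expression in lung, so infection almost certainly preceded capture.

I also wonder what the zeros miss. Several hundred reads is only around ten per million, but it is comfortably detectable, and the gap down to zero suggests that few animals sit near the detection limit. Still, this is a DNA virus assayed through DNase-treated RNA, so a quiet infection, or one confined to spleen or lymph nodes, could go unseen. That limits what I call negative without weakening the positives.

I'd conclude that the virus circulates in these voles and is fairly common, with viral RNA in the lungs of 9 of 38, or about 24% (95% interval roughly 11–40%). This is consistent with transcriptionally active infection, and total infection among the sampled animals could be higher. It doesn't establish disease, and the read counts are only a rough guide to load. DNA PCR on lung and spleen would extend the estimate to silent carriers.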